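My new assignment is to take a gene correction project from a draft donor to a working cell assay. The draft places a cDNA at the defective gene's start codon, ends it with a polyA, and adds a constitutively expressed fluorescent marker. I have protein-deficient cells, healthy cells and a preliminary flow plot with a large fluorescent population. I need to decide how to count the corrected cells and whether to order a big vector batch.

What does that plot actually establish? The marker has its own promoter, so I know only that donor is present. My cDNA relies on the native promoter, which the added one may suppress despite the polyA. All those bright cells could lack the protein. This is a thinly documented risk, and some loci tolerate the layout, so I need a pilot before ordering.

My preferred donor will carry cDNA without a stop codon, P2A, marker, WPRE and polyA, with no internal promoter. I will use arms of about 850 bp and keep the AAV genome under about 4.7 kb. Both proteins will then come from one message, provided the gene is active in the cells I sort.

I will test both designs in deficient cells with healthy, unedited and donor-only controls, staining for the protein and comparing intensity. The background-corrected protein-positive fraction divided by the marker-positive fraction should be near one. A low ratio despite frequent correct junctions means redesign. Plating numbers will be expressing cells needed divided by the protein-positive fraction.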